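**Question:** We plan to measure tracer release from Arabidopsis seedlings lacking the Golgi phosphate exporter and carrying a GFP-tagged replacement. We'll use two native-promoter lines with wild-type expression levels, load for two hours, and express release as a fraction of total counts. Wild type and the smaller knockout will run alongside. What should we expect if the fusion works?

**Best answer:** Many would worry that smaller seedlings take up less tracer, but dividing by total counts already allows for that.

A subtler issue is that you're judging a protein through a transgene, and unnatural abundance can blur the difference between good and bad versions. In cultured cells, for instance, two overexpressed variants of unequal potency can drive a reporter equally, probably by saturating it. With your exporter, heavy expression can make a working fusion lose as much phosphate as the knockout, probably because a little reaches the plasma membrane.

That requires a surplus, however, and your lines express at wild-type levels, which is just where complementation can be read at face value. Expect the knockout to release about twice the wild-type fraction, and both lines to return to about normal. Run the assay as planned, and take normal efflux as showing that the fusion works.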